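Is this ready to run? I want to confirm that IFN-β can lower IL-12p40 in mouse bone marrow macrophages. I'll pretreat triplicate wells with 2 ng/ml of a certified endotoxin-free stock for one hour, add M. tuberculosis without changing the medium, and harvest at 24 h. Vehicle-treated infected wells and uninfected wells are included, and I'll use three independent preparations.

Best answer: Endotoxin in the cytokine would be many people's first worry, but your certified stock covers that.

The word "pretreat" made me pause, because giving a modulator in advance can turn inhibition into enhancement, possibly by priming cells. That takes a long interval, though. In this system, 8–12 h of IFN-β beforehand elevates IL-12p40 and TNF-α in spite of extra IL-10, which would defeat your purpose.

Your single hour lies inside the 0–2 h window where IL-12p40 is suppressed, and your cells, dose and harvest match the conditions under which that holds. Run it as written, divide treated by vehicle-treated infected values for each preparation, and expect ratios below one.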